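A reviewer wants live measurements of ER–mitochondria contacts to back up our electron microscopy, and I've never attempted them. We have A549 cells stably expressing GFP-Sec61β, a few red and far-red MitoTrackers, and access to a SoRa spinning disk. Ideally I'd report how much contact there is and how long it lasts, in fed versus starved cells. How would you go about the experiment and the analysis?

I'd record two-colour movies and measure the fraction of mitochondrial perimeter next to ER. Call it apposition, since SoRa resolves about 120 nm at best and your EM supplies the evidence for 10 to 30 nm gaps.

1. Load 25 to 50 nM MitoTracker Deep Red for 20 minutes before starving. Compare full medium with EBSS, or whatever you used for EM, at the same time point.
2. Image one plane in the thin periphery at 37 °C, at 1 frame/s for two to three minutes. Align channels with multicolour beads, and lower the power if mitochondria swell or dye spreads into the ER, which would fake contact. Leaked dye still fluoresces, so whole-cell intensity can hide this. In a pilot of each condition, watch for MitoTracker signal falling inside mitochondria while rising on ER tubules away from them.
3. Collect 15 to 20 cells per condition in each of three independent experiments.
4. Segment in Fiji or ilastik with one rule for both conditions, recalculating thresholds each frame so fading doesn't shrink the masks, and score perimeter within one or two pixels of ER. Repeat with the ER mask shifted to estimate chance overlap, because starvation changes organelle shape.
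5. Track appositions lasting at least three frames. Many will outlast the movie, so report the fraction persisting for 60 seconds instead of a mean lifetime.
6. Run statistics on experiment means, and check that the conclusion survives modest threshold changes.

If the reviewer insists on molecular proximity, add a SPLICS reporter for contact abundance. Its split GFP is effectively irreversible, so use a reversible splitFAST reporter for durations.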